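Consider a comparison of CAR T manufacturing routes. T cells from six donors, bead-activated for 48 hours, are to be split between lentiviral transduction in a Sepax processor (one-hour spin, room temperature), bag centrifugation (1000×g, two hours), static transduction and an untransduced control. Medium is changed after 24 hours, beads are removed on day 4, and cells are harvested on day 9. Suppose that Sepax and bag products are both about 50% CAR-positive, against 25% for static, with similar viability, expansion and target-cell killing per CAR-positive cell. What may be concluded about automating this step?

Let's begin with what is being compared. Each donor supplies every arm, and downstream handling is shared, so, with vector dose per cell matched, we can attribute differences to the transduction procedures. The two spins differ in duration and other conditions, but that is acceptable because we are choosing between whole procedures.

Could pumping and spinning leave a lasting mark on the cells? We might expect a brief stress response, but it would have to survive a week of culture and several divisions to affect the harvest. Such responses usually fade within hours to a day or two, and they are small beside the effect of bead activation. Meaningful damage would also probably show in viability, expansion or killing, and all three are similar. Subtle expression differences remain unmeasured, but we have no particular reason to expect any that matter.

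We can therefore conclude that the Sepax can automate this step, giving transduction comparable to bag centrifugation in half the spin time and about twice the CAR-positive fraction of static transduction. With similar expansion, that means roughly twice the static yield of CAR T cells, with no detected cost in viability or killing. This supports adopting it for this process, although clinical equivalence lies beyond these measurements.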